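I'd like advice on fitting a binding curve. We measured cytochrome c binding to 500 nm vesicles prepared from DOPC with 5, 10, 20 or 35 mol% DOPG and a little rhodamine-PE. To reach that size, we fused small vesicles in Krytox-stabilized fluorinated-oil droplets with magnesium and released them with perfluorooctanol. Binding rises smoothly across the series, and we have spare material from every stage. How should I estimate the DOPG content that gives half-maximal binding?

Your horizontal axis needs measuring before you fit. DOPC and dye come through that preparation about one third as well as DOPG, so your series could really be around 14, 25, 43 and 62%. Using recipe values would put the midpoint too low. Those estimates extrapolate from one mixture, so quantify every feed and product by calibrated LC-MS with internal standards, then fit against measured DOPG. To fill gaps, divide each desired lipid fraction by its product/feed ratio, renormalize to get the recipe, and confirm the new vesicles' composition.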